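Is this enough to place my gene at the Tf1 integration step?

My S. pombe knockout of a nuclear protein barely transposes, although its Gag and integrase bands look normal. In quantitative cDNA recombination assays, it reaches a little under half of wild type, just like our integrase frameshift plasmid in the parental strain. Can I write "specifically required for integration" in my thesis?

Not on that evidence. Your knockout has integrase, and the protein raises recombination whether or not it can integrate DNA. The frameshift loses this benefit. If only integration had failed, you would expect nearer two-thirds of wild type, so about a third of your signal is missing.

Put several active-site mutants into the parental strain, confirm stable protein and loss of integration, and compare your knockout with their mean in the same experiment. Do measure this, because the two-thirds estimate is thinly supported. If the gap persists, investigate cDNA synthesis, nuclear import and recombination itself.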